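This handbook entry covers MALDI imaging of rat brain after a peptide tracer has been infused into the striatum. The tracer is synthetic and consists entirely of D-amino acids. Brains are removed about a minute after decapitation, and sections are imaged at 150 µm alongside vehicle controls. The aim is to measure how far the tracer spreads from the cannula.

Use ordinary snap-freezing. Heating the fresh brain to 95 °C is needed for labile endogenous peptides such as dynorphins, which peptidases cleave before freezing and probably again after thaw-mounting. Those enzymes act on chains of L-amino acids and essentially spare an all-D tracer, so heating would have nothing to protect here.

1. Chill the isopentane beforehand, so that the brain does not sit while the tracer continues to diffuse.
2. Remove and freeze each brain at the same interval after infusion, because spread depends on time.
3. Store it wrapped at −80 °C to prevent drying.
4. Cut serial sections through the cannula track and record their positions, since distances will be measured from the tip.
5. Thaw-mount the sections and dry them promptly, because lingering moisture can move the tracer.
6. Apply matrix evenly and image vehicle sections in the same run, so that overlapping tissue peaks can be recognized.
7. Normalize to the root mean square to reduce variation between pixels, then plot intensity against distance.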